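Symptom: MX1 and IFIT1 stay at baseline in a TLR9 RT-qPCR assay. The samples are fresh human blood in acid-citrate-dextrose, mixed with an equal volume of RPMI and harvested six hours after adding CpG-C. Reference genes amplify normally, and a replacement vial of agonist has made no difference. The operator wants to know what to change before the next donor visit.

Measure IL1B, IL6, and NFKBIA in the existing cDNA, looking for at least twofold induction over unstimulated blood. Under these conditions, oligonucleotides such as CpG-C and ORN-8L tend to drive IL-1/NF-κB transcription without the interferon familiar from isolated mononuclear cells (PBMCs). An interferon-only panel can therefore make good reagent look dead. Add a well of R848, which, like the other small molecule R837, does induce interferon here. Reports are mixed, so test CpG-C on the same donor's PBMCs too. If both checks yield interferon, suspect the blood matrix and move the assay to PBMCs.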